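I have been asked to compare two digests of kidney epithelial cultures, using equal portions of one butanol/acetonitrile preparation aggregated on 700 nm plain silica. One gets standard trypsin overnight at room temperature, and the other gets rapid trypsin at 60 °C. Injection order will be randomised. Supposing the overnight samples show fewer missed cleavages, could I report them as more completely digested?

Instrument drift is the obvious worry, but randomised injections keep it from systematically favouring either method.

What bothers me is grading a solid's breakdown from the liquid around it. Anything that stays enclosed never enters the measurement. Kidney stones can give falsely negative cultures after brief grinding, probably because the organisms remain in the chunks. My chunks would be the protein aggregates, if they really do resist trypsin, which remains unproven. A small, well-cut harvest could then persuade me to recommend the weaker method.

So I could report only that the recovered peptides were more fully cleaved. In this system, the overnight digest wins on that measure while the rapid one identifies about 25–30% more proteins. I will run four replicates of each, giving the rapid set heat-stable enzyme at 1:10 in its own buffer for 40 minutes. I will rank them by protein and peptide identifications, coverage and reproducibility, and expect to recommend the rapid protocol.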